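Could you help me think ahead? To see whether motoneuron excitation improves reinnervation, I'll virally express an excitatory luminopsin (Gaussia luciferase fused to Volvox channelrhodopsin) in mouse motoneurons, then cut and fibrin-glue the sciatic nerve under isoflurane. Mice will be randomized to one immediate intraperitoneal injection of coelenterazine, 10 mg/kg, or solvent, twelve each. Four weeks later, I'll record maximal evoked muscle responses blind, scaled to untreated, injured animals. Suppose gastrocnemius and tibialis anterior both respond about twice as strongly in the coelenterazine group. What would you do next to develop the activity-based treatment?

Let's sketch what separates our groups. Both have the virus, the foreign protein, the anaesthetic and the repair. Only one gets coelenterazine, which makes the luciferase emit light, opens the channel and depolarizes motoneurons. Expression of the protein alone therefore can't explain the difference.

Could the substrate, its product coelenteramide or the light help without any current? Coelenterazine is an antioxidant, so the idea is reasonable. But one short-lived systemic dose would have to double reinnervation a month later, and we have little reason to expect that potency from it or its product. The light is also far dimmer than that used for phototherapy. By contrast, brief neuronal activation around the time of repair is an established way to accelerate axon outgrowth. Excitation is much the likelier explanation.

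Next, does a larger evoked response mean better reinnervation? It could reflect more motor axons arriving, larger motor units or better-preserved muscle fibres. Four weeks after transection, though, reinnervation is still under way, so earlier arrival can readily double the response, and agreement between two muscles supports that reading. What we don't yet know is whether the controls eventually catch up, or whether the axons reach their correct targets.

So we take this as good evidence that the treatment improves early reinnervation and move on to developing it. We would compare doses, single versus repeated injections, and immediate versus delayed treatment, recording motoneuron activity to relate benefit to excitation. We would follow the best regimen for roughly eight to twelve weeks, using retrograde labelling, motor unit estimates, endplate occupancy and gait, with one hour of 20 Hz electrical stimulation as a benchmark. A light-emitting but nonconducting luminopsin arm can confirm the mechanism within that study, and we expect it to show no benefit. For translation, the key step is testing whether vector delivery after injury still works.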